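Dear student,

A cell biologist would naturally assume that if cargo leaves the Golgi on time, its sorting machinery must be working. Yet cells lacking the sorting factor AP-1 can keep to time by sending cargo out in apparently unsorted tubules. The fault appears once that exit is closed too.

People studying lamins, which form the mesh lining the nucleus, meet a similar surprise. A mutant that barely assembles can remain in place, tethered by its lipid tail. In each case an unwatched mechanism keeps up appearances, which brings me to your proposal.

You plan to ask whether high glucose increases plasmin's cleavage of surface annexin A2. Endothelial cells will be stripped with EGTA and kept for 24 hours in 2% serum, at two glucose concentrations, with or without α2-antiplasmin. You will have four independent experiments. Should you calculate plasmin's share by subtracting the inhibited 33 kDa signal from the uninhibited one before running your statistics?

That subtraction assumes that whatever plasmin would have cut stays uncut when you stop it. But plasmin is your AP-1, or your lamin assembly, and another protease can act as the tubules or tether, taking over the spared protein. You would underestimate plasmin and might miss a glucose effect.

The other enzyme here is chymotrypsin-like and probably comes from serum. It can account for most of the 33 kDa form, while plasmin makes a fragment scarcely different in size. Inhibit either and cleavage continues.

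At each glucose concentration, run no inhibitor, 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, and both. Confirm that the pair leaves almost entirely 36 kDa protein, since the evidence is only qualitative. Then analyse chymostatin alone against the pair, counting all fragments, and report this as what plasmin cuts when the other enzyme is blocked.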